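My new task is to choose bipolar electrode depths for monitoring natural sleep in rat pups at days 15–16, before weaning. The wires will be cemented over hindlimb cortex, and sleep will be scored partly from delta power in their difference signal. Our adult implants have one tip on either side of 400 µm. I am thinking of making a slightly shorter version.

The adult pair works by catching opposite phases of the delta wave. What I really need, then, is the depth at which the phase flips in these pups.

Under urethane, that is about 750–900 µm at this age, in layers IV–V, against 400 µm in adults. The pups' waves get little from upper- and middle-layer excitatory currents, presumably because the middle-layer pathways have yet to mature. If sleeping pups are similar, both my tips would sit above the flip, subtraction would remove much of the delta, and I could underscore slow-wave sleep. Shorter wires would be worse.

Natural sleep could have a different profile, though, so I want my measurements from that state. I will implant dye-coated linear probes through the cortex in three pups, with neck references, and record sleep after recovery. I will measure from the pia to the dominant delta sign change, and identify its layer in sections adjusted for shrinkage.

I will cut the wires only then, placing one tip clearly above and one clearly below the transition in those sleeping profiles.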